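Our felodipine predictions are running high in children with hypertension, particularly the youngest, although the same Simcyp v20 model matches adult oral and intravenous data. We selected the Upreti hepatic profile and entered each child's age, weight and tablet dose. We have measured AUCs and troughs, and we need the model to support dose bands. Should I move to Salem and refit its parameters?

Look at the gut before refitting anything. Felodipine undergoes substantial intestinal metabolism, and v20 supplies Upreti without intestinal CYP3A4 ontogeny. Too little gut activity could explain your excess. Moving to Salem also introduces a maturing intestine, so refitting could bury a gut error in liver parameters.

Copy Upreti's hepatic values into the intestinal fields, then try flat and maturing intestines. Repeat all three with Salem. Compare AUC and trough errors by age. Upreti at both sites may close much of the gap, but reports conflict and the evidence is slight, so confirm it in your patients.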